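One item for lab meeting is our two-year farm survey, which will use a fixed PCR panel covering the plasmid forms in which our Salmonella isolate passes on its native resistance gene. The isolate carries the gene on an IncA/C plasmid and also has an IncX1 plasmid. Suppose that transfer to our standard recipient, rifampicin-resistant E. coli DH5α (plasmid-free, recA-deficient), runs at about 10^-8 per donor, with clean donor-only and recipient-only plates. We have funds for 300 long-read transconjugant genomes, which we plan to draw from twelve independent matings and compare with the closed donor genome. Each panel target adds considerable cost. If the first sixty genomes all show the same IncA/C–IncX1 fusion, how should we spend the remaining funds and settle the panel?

Sixty identical genomes would seem to justify stopping and buying a single fusion target. If they are independent events, an unseen form is unlikely to exceed about 5 percent of transfers. Siblings within a mating could weaken that bound, but agreement across twelve matings would make one lucky clone an implausible explanation. The clean control plates and the plasmid sequences also dispose of spontaneous resistance. The fusion would convincingly dominate this particular cross.

The survey, however, concerns transfer into farm bacteria, and every sequenced plasmid has had to establish itself in DH5α. That strain lacks RecA, has no resident plasmids, and is known to be defective in its main restriction system. Farm recipients will often differ in all these respects.

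It could be argued that the fusion forms in the donor, making the recipient irrelevant. Formation there is likely, but the recipient still determines which products survive. A resident IncX plasmid could exclude or destabilize the fusion, active recombination could resolve it or move the gene onto another backbone, and restriction could favour smaller forms. At about one transfer per hundred million donors, the colonies probably represent rare rearrangements, so a different filter could yield a different winner, although results on such recipient effects differ between laboratories. Another 240 DH5α genomes would push the detection limit toward 1 percent without testing any of this.

Recipient dependence is a substantial risk, though unproven for this isolate. It is nevertheless fairly clear that varying the recipient buys more information than repeating the cross, especially before fixing a panel for two years.

Sequencing in DH5α should stop at sixty. The remaining funds should go to independent matings with a handful of marked, recombination-proficient farm E. coli and Salmonella strains, including some with resident plasmids, with a few genomes spent on the recipients themselves. Colonies should be chosen by transferred resistance alone, since screening for the fusion would hide alternatives. The panel should then comprise the resistance gene and the smallest set of junctions distinguishing the forms that recur. If every recipient yields the same fusion, the gene and one fusion junction will suffice.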